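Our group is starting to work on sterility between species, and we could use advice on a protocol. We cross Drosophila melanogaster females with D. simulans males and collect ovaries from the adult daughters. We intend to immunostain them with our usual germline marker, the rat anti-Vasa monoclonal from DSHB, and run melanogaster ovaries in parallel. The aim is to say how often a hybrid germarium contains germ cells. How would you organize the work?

Change the scoring antibody before anything else. Your usual one reacts with Vasa from melanogaster but not from simulans, and hybrid germ cells can lack detectable melanogaster Vasa from the germarium through stage 3. You could miss almost all the occupied germaria while your controls looked perfect.

First, obtain a rabbit polyclonal anti-Vasa and show that it labels germaria in each parental species. Fixing for 30 minutes in 3.7% formaldehyde and diluting 1:500 is a reasonable start, although sera differ.

Next, stain hybrids with both antibodies, adjusting the microscope on their germaria to catch weak signal. The late onset of melanogaster Vasa rests on limited, qualitative evidence, so measure its effect in your flies. The miss rate is the number of germaria positive with the polyclonal alone divided by all polyclonal-positive germaria.

Then verify empty germaria using Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. Expect plenty of true loss.

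Finally, report polyclonal-positive germaria over all germaria scored, naming the antibody and explaining which ovaries you included.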